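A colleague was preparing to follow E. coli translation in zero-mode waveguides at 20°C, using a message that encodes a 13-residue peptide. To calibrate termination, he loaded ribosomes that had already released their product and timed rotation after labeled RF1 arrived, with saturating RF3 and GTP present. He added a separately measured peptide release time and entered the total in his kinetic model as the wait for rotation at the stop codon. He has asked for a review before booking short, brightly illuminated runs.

The calibration needs repeating with ribosomes that still hold their peptidyl-tRNA. On first termination, rotation appears blocked until a slow activation occurs, whereas his ribosomes were already activated. RF3 cannot bypass the block, and adding roughly 0.5 s for peptide release does not cover it. He should plan for about 15 s with this peptide. Very short peptides take about 30 s, making such a sum roughly tenfold too low.

First, he should stabilize the chip temperature, because activation speeds up nearly fortyfold between 20°C and 30°C. He should book six-minute runs at 10 frames per second and lower the illumination until dyes last near 300 s. If they survive only as long as the average wait, half the events vanish and the apparent mean is halved.

Next, he should run one experiment without ribosome recycling factor, allowing RF1 to rebind, and sort initial bindings from repeats. Only the initial ones supply the number his model needs.

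He should then vary RF3 from zero to saturation and fit the mean binding-to-rotation time to τ = 1/ka + (K + [RF3]) / (k0·K + k3·[RF3]), dropping 1/ka for repeats. The activation rate is ka, the RF3 dissociation constant is K, and the rotation rates without and with RF3 are k0 and k3. The plateau gives only 1/ka + 1/k3, so k3 must be measured independently, from the productive arrival of labeled RF3 to rotation, disregarding unproductive visits.

Finally, he should verify that RF1 departs after rotation at similar rates in both groups, near 1 per second, and that his release assay excludes slow chemistry. In a bulk reaction with excess termination complexes and saturating RF3, the amount of active RF1 divided by the initial peptide release rate should approximate the plateau. That check is worthwhile because the delay's mechanism is unknown, and the planning figures cover only short peptides and one stop codon.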